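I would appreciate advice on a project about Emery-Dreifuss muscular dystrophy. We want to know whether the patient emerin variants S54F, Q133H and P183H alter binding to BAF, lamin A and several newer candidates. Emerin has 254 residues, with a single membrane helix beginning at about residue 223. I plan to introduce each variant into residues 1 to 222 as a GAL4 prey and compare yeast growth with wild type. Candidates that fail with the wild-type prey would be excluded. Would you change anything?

Ending at residue 222 removes emerin's tail anchor, so your exclusion step could discard a real partner before any variant is tested. The tail-anchored plant transcription factor LsNAC069 gives selective signals in conventional GAL4 assays when intact. Deleting its anchor region eliminates them, including interactions confirmed in plant cells, probably because that region forms a contact site or unites the partners at a membrane. Whether any of your emerin pairings has the same requirement is something to check first.

Start with wild type. Clone residues 1 to 254 through the native stop codon, with the activation domain at the N-terminus, and keep 1 to 222 as the matched deletion. Make the baits full length with N-terminal DNA-binding domains, leaving out any cleavable signal peptide.

Test both preys against every bait in parallel. Score histidine and adenine selection, include empty vectors and an unrelated protein, and blot for expression. If 1 to 222 is expressed but only full-length emerin gives growth, that signal needs the anchor region, and the fragment cannot tell you how variants affect it. A good BAF signal with the fragment would not show that it detects the other partners. If neither form works with a bait, try split-ubiquitin, or an anchorless bait if that partner has an anchor of its own.

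Next, put the three variants into full-length emerin, with the corresponding deletions alongside. Compare each with wild type of the same length on the same plates. Blot these too, since a scarce variant can look like one that binds poorly.

Finally, check apparent gains or losses in human cells by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags and an anchorless control. Yeast positives do not always carry over.

Build wild-type 1 to 254 now, and keep every candidate on the list until you have compared the two lengths.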